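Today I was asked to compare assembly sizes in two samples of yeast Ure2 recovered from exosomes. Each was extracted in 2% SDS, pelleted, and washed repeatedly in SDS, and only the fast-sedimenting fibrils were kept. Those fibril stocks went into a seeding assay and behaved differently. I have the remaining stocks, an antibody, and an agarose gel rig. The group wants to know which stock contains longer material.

SDD-AGE separates large polymers that survive SDS. If I were comparing intact exosome cargo, it could miss small or fragile oligomers, and I would fix those with glutaraldehyde before lysis. But these stocks are SDS-washed fibrils, so such species were removed before anyone measured activity.

I'll therefore run ordinary SDD-AGE with equal Ure2 loads and a monomer reference, blot, and compare smear positions across replicates. Slower migration will indicate larger polymers. I can report that directly, without claiming that length caused the seeding difference.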